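Metal reconstitution is meant to give a stripped protein its metals back and change nothing else. With the enzyme SOD1, however, adding copper and zinc can also oxidize cysteines. The protein may then stop aggregating, possibly because of that damage, while the metals get the credit. An unnoticed change made during preparation gets read as biology.

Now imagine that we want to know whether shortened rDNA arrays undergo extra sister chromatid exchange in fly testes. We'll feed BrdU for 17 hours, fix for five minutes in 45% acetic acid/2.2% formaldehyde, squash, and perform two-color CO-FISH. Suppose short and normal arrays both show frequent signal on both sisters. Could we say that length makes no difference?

Once again, we're counting on reactive conditions to make one change when they can make several. Our copper is the acid, and our cysteines are the DNA strands, which it probably breaks, letting exonuclease digest old and new alike. Stray signal in both genotypes could bury a real difference.

So we couldn't say that. Just five minutes in this standard fixative can produce hybridization that owes nothing to BrdU. Keep the time at 4–5 minutes, but switch to 13% acetic acid with 4% formaldehyde. Then run unlabeled males of both genotypes through the whole procedure, and compare exchange frequencies only once those slides are essentially blank.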